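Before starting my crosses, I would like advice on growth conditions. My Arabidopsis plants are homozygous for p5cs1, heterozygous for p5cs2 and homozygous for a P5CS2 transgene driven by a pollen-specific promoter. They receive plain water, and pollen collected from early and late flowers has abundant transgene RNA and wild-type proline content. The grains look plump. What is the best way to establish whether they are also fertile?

Keep your present watering and do an ordinary transmission test. Mild salt has a role when P5CS is driven by 35S and shuts down around flowering, leaving too little proline for a fair test of rescue. Your construct uses a pollen promoter, and both its RNA and proline remain high in the relevant cells, so there is nothing for salt to restore.

Emasculate wild-type buds and pollinate them with your transgenic plants. Make parallel crosses using untransformed mutants grown alongside them, and leave a few emasculated flowers unpollinated to check for accidental selfing. Genotype the offspring for the p5cs2 mutant allele with an assay that the transgene cannot confuse.

The untransformed fathers should almost never pass on that allele, whereas fully rescued fathers should pass it to half their offspring. Report the proportion with a confidence interval for each line. Count aberrant grains from the same fathers as well, but base the fertility claim on transmission, since a plump grain does not necessarily achieve fertilization.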